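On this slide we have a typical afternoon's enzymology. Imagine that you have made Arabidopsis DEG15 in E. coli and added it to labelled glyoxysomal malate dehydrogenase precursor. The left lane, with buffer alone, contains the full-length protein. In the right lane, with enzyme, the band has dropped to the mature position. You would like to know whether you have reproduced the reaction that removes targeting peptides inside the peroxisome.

A band like this appears when a protease meets an unusually vulnerable junction. Unrelated enzymes can produce it, and so can DEG15 working as a general protease, so it cannot answer your question. Offer the enzyme thiolase and glyoxysomal citrate synthase precursors, and insist that both give discrete mature products missing from your negative controls. Be ready for disappointment, because soluble bacterial DEG15 may cut neither, even with calcium and calmodulin. The assay still needs validation, so check your substrates with plant-derived DEG15 dimer if you can.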